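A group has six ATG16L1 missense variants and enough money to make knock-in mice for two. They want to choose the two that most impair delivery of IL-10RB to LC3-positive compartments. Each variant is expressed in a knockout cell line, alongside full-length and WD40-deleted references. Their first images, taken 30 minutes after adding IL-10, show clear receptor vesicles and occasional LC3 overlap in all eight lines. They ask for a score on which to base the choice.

Overlap arises when a receptor vesicle enters an LC3-positive state, and it disappears when the receptor moves on or is degraded. Let k be the arrival rate per receptor vesicle, t the mean residence time and b the chance overlap. Well below saturation, the observed fraction is approximately

F = b + kt.

The group cares about k, but two genotypes with similar b and t differ in the image by only

ΔF = t × Δk.

If t is small, even a large defect vanishes into counting noise. This probably explains why IL-10 alone gives so little IL-10RB overlap, and a ranking of the present images could select mice at random.

It follows that t must be lengthened, which is the likely effect of bafilomycin A1. Although this drug stops WD40-dependent lipidation driven by the V-ATPase, a need for WD40 does not itself predict inhibition. IL-10RB overlap rises under the drug and remains lower in the deletion.

First, match LC3B expression across the lines. Next, give 75–100 nM bafilomycin in complete medium for one to two hours, followed by about 50 ng/ml IL-10 with the drug for 30 minutes. Tune these provisional times on the references, keeping the shortest exposure that clearly distinguishes them. Fix in 100% methanol at −20°C for five minutes and stain.

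For every cell, obtain F as double-positive vesicles over total receptor vesicles, and record the total separately because WD40 loss reduces it. The drug builds up autophagosomes, so estimate b by displacing one channel and inspect a drug-only sample.

Finally, if b and t are comparable across lines, both cancel in

S = (F of variant − F of deletion)/(F of full-length − F of deletion).

Choose the two reproducibly lowest scores, provided the references separate. Sensitivity to mild variants is unestablished, so repeat the experiment independently before committing to animals.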